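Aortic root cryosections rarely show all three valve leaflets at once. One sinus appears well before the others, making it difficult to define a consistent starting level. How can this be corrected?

The root is almost certainly being cut obliquely, and the main fix is in how you trim the heart. The aorta leaves at an angle to the heart's long axis, so a cut square to that axis tilts the valve. Instead, cut with a fresh razor parallel to a line joining the lower tips of the two atria, just below them. Ease OCT into the cavities to displace air, hold the cut face flat against the bottom of the mould and freeze it level. Leaving about a millimetre of ascending aorta helps, as you can check that it points straight up.

Make the final correction on the cryostat. Trim from the ventricular side at 20 to 30 µm, drop to 10 µm at the outflow tract, and check unstained sections frequently with the condenser lowered. As soon as the first leaflet appears, tilt the specimen head by two or three degrees to bring the lagging side towards the blade. Retract the block before cutting again, or you may take a thick wedge out of the root. Recheck after a few sections, and keep them all. Notching one corner of the block makes it much easier to relate the microscope image to the direction of tilt.

Define zero as the first section showing the attachments of all three leaflets, then collect serial sections and measure at fixed intervals, such as every 80 to 100 µm for five or six levels. A lag of a few sections between sinuses is acceptable. If roots look squashed as well as uneven, check for forceps damage or incomplete filling with OCT.

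For roots already cut, align each sinus to its own leaflet attachment and sum the lesion areas at matched distances, or use the area under the curve across the whole root. Neither fully corrects a steep tilt, so exclude badly oblique roots by a rule applied blind to group.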